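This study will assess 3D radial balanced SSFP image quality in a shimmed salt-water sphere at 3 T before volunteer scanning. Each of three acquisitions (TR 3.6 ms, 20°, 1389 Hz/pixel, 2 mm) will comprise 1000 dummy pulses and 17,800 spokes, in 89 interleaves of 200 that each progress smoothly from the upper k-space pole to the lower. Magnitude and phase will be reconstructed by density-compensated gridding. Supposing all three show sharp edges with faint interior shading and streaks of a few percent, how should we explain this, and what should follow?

The obvious reading is that the sequence works well. Sharp edges indicate no gross trajectory error, faint shading is expected from RF field nonuniformity in salt water at 3 T, and streaks of a few percent are ordinary for gridded radial data.

Eddy currents could undo this reading if large changes in spoke direction produced phase errors that varied from one TR to the next and disrupted the steady state. Here, however, 200 spokes span pole to pole, giving polar steps of roughly 1° on average along a smooth path. The resulting phase changes slowly and acts like a small frequency offset, well within the roughly 280 Hz band spacing in a shimmed sphere. Any large jump between interleaves affects only one spoke in 200. A substantial disturbance would produce pronounced streaks or signal voids, which none of the three images shows.

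The obvious reading therefore holds. We will record the shading and streak levels as the baseline and proceed to volunteers with the protocol unchanged.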